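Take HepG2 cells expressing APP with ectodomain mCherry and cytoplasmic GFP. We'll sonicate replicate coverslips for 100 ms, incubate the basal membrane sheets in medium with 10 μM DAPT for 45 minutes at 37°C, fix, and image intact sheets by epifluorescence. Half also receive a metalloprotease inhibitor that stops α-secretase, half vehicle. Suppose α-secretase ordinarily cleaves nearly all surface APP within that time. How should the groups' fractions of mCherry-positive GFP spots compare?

Each APP molecule starts with mCherry facing the coverslip and GFP on the cytoplasmic face. Sonication removes most of the cell and ends fresh delivery, leaving both groups with the same mixture of intact APP and previously cleaved stubs. Incubation in medium supplies no strong chelator to disable the zinc-dependent α-secretase, so cleavage can continue in the vehicle group.

Cleavage produces two fragments. The GFP-bearing stub remains in the membrane because DAPT blocks its release by γ-secretase, so cleaved spots should still be counted. The soluble mCherry ectodomain enters the narrow space above the glass, where it could linger or stick. However, escape requires diffusion over only several micrometres, for which 45 minutes is ample even with considerable hindrance. Some adsorption could add background, but to erase the difference, most of the fragment would have to stay exactly beneath its original spot, which is unlikely.

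Some APP may instead be in sealed vesicles that remain attached to the sheet. Their mCherry faces the lumen and stays there even after cleavage, and epifluorescence cannot distinguish them from surface clusters. These would contribute double-positive spots to both groups. To hide the effect, they would have to make up nearly all the counted spots, whereas unroofing removes most organelles and leaves the basal membrane with its APP. As a rough illustration, if a fifth of the spots were such vesicles, the vehicle fraction would level off near 20% instead of zero. That would narrow the gap without changing its direction.

The inhibitor group should therefore have a clearly higher fraction of mCherry-positive GFP spots, close to its starting value, while the vehicle group should contain mostly GFP-only spots. Previously cleaved APP can keep the inhibitor value below 100%, and residual red spots in vehicle need not mean that surface cleavage was incomplete.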